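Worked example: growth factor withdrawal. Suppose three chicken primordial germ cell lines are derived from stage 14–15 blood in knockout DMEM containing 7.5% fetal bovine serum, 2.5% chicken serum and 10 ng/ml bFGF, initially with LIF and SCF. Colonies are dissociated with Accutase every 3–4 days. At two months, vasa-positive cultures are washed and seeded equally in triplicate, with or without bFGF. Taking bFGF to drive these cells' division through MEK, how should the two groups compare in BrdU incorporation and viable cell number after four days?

Washing away bFGF lowers MEK–ERK signalling, so fewer cells enter S phase. Could the sera sustain division instead? They would have to replace most of the activity of 10 ng/ml bFGF, but they supply little FGF, and both groups receive the same amount. They may support some residual cycling without closing the gap. Any bFGF carried through the wash decays within roughly a day at culture temperature, while four days allows about two or more doublings for the difference to build. In all three lines, cultures without bFGF should therefore show a lower BrdU-positive fraction and clearly fewer viable cells than those kept in bFGF.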